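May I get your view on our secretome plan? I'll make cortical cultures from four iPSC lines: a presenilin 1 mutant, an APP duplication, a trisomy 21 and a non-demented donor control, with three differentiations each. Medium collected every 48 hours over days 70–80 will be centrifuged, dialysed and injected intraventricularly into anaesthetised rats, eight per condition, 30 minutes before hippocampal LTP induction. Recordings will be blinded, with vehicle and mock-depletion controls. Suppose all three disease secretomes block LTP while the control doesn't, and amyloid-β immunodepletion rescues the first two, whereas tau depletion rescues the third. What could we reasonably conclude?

Immunodepletion takes out the target along with anything bound to it, so a rescue tells you that the activity needs something in that captured material. Could the beads or handling be removing it instead? Your mock depletions cover that, provided they still block LTP. Dialysis makes small molecules such as glutamate unlikely culprits, and the inactive control secretome shows that conditioned medium isn't inhibitory in general.

Then there's how far the result extends. Three differentiations test reproducibility within a line, but each genotype is still one donor. That matters for a claim about trisomy 21 or presenilin mutations generally, which would need more donors or isogenic controls, but it doesn't weaken the depletion comparisons, since each secretome is compared with itself.

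So I'd conclude that these three disease lines release soluble factors that block hippocampal LTP in vivo, with different mediators producing the same deficit. The presenilin 1 and APP duplication secretomes depend on amyloid-β-containing species, whereas the trisomy 21 secretome depends on tau-containing species.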